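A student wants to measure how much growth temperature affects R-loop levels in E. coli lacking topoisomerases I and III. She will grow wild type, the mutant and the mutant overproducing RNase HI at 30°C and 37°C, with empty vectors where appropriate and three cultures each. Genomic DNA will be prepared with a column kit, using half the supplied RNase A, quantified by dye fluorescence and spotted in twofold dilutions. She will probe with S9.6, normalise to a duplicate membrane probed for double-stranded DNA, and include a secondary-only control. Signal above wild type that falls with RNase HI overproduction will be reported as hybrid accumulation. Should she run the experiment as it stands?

What stands between R-loops in the cell and a dark spot? The hybrids must survive extraction, and S9.6 must be detecting them rather than something else. Is that second step secure? Not here. S9.6 also binds double-stranded RNA. A column prep can retain RNA, and reduced RNase A makes structured remnants more likely to survive.

Is using less RNase A simply a mistake? No, because it can attack hybrids at low salt. But the compromise leaves the identity of the signal open.

Would her controls catch leftover RNA? The secondary-only blot would not, since this is real primary antibody binding. The duplicate membrane corrects only for DNA loading. Dilutions show that the signal is in range, whatever its source.

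What about RNase HI overproduction? That looks convincing, but it acts in living cells. It relieves the growth and replication problems of this mutant, so it can change RNA content as well as hybrids. A sick mutant might carry more duplex RNA per unit of DNA, and rescue might lower it. Temperature also changes growth and transcription. An RNA signal could therefore meet her reporting rule and distort the very comparison she wants.

Do vector effects or replication worry me? Not much, given empty vectors and three cultures each. I also expect this mutant to accumulate real R-loops. My doubt is about how much of the signal they account for. I cannot predict the RNA share, but I think the risk is too large for a quantitative claim.

I would not run it unchanged. She should keep the design and make two additions. First, treat every DNA prep with RNase III in magnesium buffer to remove duplex RNA. Second, split each prep into mock and purified RNase H digests before spotting. She should compare temperatures using only the signal that RNase H removes in the tube.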